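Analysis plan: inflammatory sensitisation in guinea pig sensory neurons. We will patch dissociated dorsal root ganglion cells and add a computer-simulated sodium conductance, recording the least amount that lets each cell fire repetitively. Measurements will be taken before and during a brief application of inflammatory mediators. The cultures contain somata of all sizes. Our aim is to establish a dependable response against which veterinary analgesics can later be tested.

The usual choice is small putative nociceptors, but these tend to start near their tipping point, leaving this threshold little room to fall. We will instead study medium–large, transiently spiking cells, expecting it to roughly halve, and analyse small cells separately. In each condition we will find rheobase afresh, raising conductance and rechecking until rheobasic steps evoke over three spikes. The outcome is threshold before minus threshold during, in nS/pF. Cells firing repetitively unaided score zero, which rules out log ratios. Evidence is limited and size cutoffs vary between species, so a pilot will set ours.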